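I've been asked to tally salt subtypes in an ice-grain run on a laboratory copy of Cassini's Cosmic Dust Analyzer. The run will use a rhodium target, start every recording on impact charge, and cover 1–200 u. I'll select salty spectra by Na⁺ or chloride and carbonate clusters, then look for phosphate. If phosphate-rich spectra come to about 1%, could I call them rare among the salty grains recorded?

I'm counting within a class that has an entrance requirement, so I should ask whether any real members can't meet it. If so, their rarity could be the rule's doing. That apparently happens in flight data: recordings started by Na⁺ omit its line, leaving phosphate grains unrecognised while other salts qualify by their clusters. Their share probably falls nearly threefold unless the comparison is confined to impact-triggered spectra.

The loss requires a recording that starts too late for sodium, however. All of mine will start at impact, before any ion arrives, so phosphate grains will show Na⁺ like the others.

Yes, I could call them rare. I'll divide by the whole salty class and report the ordinary binomial interval.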